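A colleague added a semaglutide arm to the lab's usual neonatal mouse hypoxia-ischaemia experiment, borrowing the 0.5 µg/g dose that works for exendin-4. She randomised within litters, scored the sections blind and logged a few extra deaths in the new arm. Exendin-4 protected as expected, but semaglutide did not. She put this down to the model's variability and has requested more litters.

Most people would add animals, but larger groups cannot remove a bias. At this dose, semaglutide can cause rapid, lasting hypoglycaemia in injured pups where exendin-4 does not, which may explain both the deaths and the missing protection. She should first measure glucose in injured pups from each arm before dosing and at 0.5, 2 and 24 hours. If it drops, she should retest vehicle, 0.5 and 0.25 µg/g, each with and without oral glucose starting at 2 mg/g, and confirm correction. That also tests an explanation which remains unproven.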